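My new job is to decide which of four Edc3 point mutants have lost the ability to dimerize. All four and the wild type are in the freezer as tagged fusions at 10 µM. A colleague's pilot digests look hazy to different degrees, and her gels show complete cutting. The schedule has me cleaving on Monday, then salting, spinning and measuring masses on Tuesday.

Edc3 condensates, like Pat1's, persist below 1 µM and survive salt and glycerol, but arginine dissolves them. Salting or modestly diluting before spinning could leave me comparing unrepresentative leftovers. Waiting until Tuesday would also increase the arginine needed.

I will screen 0 to 750 mM pH-adjusted arginine within an hour of clouding, checking recovery as supernatant band divided by equal-volume unspun band. I will use the lowest concentration that recovers all five nearly completely and measure that day. Comparing two residual levels will help me distinguish mutation effects from arginine weakening the dimer.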